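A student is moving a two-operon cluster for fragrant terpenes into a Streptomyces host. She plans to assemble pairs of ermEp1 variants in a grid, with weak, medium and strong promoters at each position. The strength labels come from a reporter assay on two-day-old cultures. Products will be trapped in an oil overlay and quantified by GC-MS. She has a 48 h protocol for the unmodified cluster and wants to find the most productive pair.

**1. Can she rank the grid with her existing protocol?**

She cannot do so reliably. A promoter that is strong on day two need not be active during early growth. With ermEp1 derivatives, product that normally appears near 12 h may appear near 24 h and keep accumulating for days. An early extraction would penalize those pairs.

She should screen at about 90 h, then follow promising strains and the parent in triplicate, every 12 h, to 96 h at minimum. Additional samples belong between 12 and 30 h. Each sample needs a dry weight and a value for every terpene. She should report onset as the span from the last negative to the first positive sample, keep going until accumulation stops, and assign harvest times individually. This is the most important change to her plan.

**2. How can she tell promoter timing from promoter strength?**

She should fuse every native and synthetic promoter to a reporter and assay it in the production host and medium whenever she samples terpenes. Specific activity equals (sample activity − promoterless activity) / dry biomass. The curve's height gives strength, while its rise and fall give timing. RNA measurements confirm that the cluster behaves like the fusions. These checks matter because support for the delay comes from a narrow range of conditions, and a transcriptional cause remains unproven.

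**3. Could she save work by building only the strongest pair?**

She might miss the best strain, because the operons must work in proportion. Driving both hard can change the mixture and reduce the total. She should retain the grid, use a host that tolerates the terpenes, and add controls with just one promoter exchanged. To explore more pairings, she can randomize both promoters outside their −10 and −35 boxes and screen around a hundred clones. Measured product should decide the winner.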